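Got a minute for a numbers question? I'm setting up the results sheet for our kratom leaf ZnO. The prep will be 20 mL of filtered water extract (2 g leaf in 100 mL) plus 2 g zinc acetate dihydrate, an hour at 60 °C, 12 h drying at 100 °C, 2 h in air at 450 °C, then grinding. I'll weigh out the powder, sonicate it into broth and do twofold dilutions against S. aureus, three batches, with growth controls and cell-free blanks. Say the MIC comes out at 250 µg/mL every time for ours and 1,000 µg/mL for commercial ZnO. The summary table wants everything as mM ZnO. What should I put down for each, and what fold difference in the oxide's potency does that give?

The conversion depends on how much of the weighed powder is really ZnO, so I'll follow the material through. Two grams of zinc acetate dihydrate is 9.1 mmol, enough for about 0.74 g of oxide. Drying removes water and some acetic acid, and two hours in air at 450 °C should decompose the remaining acetate. Some zinc may escape as volatile basic acetate or stay on the crucible and mortar, but that mainly costs yield, which doesn't enter the calculation when you weigh the finished powder.

Could leaf material survive, adding weight or an antibacterial coating? The 20 mL of extract represents only 0.4 g of leaf, most of which stays on the filter. I'd roughly estimate 0.1 g of dissolved solids going forward. The alkaloids and polyphenols won't survive that calcination intact, and most of their mass will burn away, leaving perhaps 10 to 30 mg of ash and char. That is a few percent of the product, or around 10 µg/mL of largely inert residue at your MIC. To shift the conversion by one dilution step, half the powder would have to be something else, and even the entire unburnt extract would fall well short of that.

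In the broth, the oxide can stay suspended, aggregate, settle or partly dissolve. The two powders may differ in these respects, but that is part of their performance in this assay, and the cell-free blanks account for their turbidity. It simply means the molarity describes total ZnO added rather than dissolved zinc.

Using 81.38 g/mol, I'd enter 3.1 mM for yours and 12.3 mM for the commercial powder, labelled as nominal ZnO. That makes yours fourfold more potent by MIC under these conditions, a difference of two steps in the twofold series.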